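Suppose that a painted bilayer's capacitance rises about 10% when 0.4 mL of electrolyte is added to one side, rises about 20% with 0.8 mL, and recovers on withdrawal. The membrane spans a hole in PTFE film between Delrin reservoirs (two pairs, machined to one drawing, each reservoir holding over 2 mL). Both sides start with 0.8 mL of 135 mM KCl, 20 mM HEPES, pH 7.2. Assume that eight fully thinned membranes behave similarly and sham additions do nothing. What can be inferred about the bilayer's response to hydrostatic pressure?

I picture the lipids in a thinned film, connected to an annulus of spare lipid and solvent. When electrolyte arrives, they feel a brief disturbance followed by a sustained push, roughly 40 and 80 Pa if the reservoir cross-section is about 1 cm². Their salt concentration and pH stay the same. The film bows, and because a bilayer tolerates only a few percent of stretch, substantial extra area must come from the annulus. On withdrawal, the film flattens and that lipid returns.

Might the film simply be losing solvent while it waits? That would have to add 10–20% in step with the additions and then undo itself. Full thinning, inactive shams and recovery make this implausible, although pressure itself could cause some reversible thinning.

Could I instead be measuring the PTFE, which is also a capacitor? Its contribution depends mainly on the area with electrolyte on both faces. Raising only one level leaves that overlap limited by the lower level, so fringe effects are unlikely to supply the signal. Repeating the additions with unperforated film would measure any remainder.

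I also wonder whether the response is too linear for bulging. A shallow dome at constant tension gains area as pressure squared, so doubling the head would roughly quadruple the change. However, a tension increase of roughly 40% between the two loads would give the observed doubling, which is plausible as a finite annulus is drawn upon. This limits the mechanical model I can fit without undermining the pressure response.

I would infer that a hydrostatic pressure difference reversibly increases the bilayer's capacitance, roughly in proportion over the two loads tested, most likely through bulging and recruitment of additional bilayer area. The 10–20% is not elastic stretching of a fixed set of lipids, and exact curvature or tension would require the dimensions and an independent check of area or thickness.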